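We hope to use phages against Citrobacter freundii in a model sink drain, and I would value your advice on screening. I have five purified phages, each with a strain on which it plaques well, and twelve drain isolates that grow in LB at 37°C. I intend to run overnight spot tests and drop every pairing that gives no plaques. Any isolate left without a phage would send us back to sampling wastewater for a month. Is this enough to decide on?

Spot tests are the customary screen, but they reveal replication only when it produces plaques. In Acinetobacter baumannii, several phages multiply in broth on isolates where they form none. Whether Citrobacter behaves likewise is unsettled. If it does, you could spend a month replacing phages that already infect your isolates, so check the negatives that would trigger that search.

1. Accept pairings with discrete plaques. For the others, use each phage's good plaquing strain as its indicator, the lawn on which you count it.
2. In triplicate, combine 6 ml LB, 60 µl of overnight drain isolate and phage at a final 10^4 plaque-forming units (PFU)/ml.
3. Run phage-only, isolate-only and phage-plus-known-host controls.
4. Incubate for three days at 37°C and 180 rpm, diluting 1:100 into new LB each day.
5. Chloroform-treat the last cultures, or filter if chloroform harms the phage, and titre on the indicator.

Carryover through two transfers accounts for no more than roughly 1 PFU/ml. Score replication when titres greatly exceed that and the phage-only control, with no plaques from the isolate alone. Should the isolate alone yield plaques, use PCR to distinguish your phage from a resident one. Should just one replicate rise, restart from the original stock in case of a mutant or contaminant. Loss of phage means "no infection detected" if it thrived on the known host. Otherwise, troubleshoot.

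A replicating phage will not necessarily control the bacteria. Compare ten-hour optical density curves at 600 nm with no phage and with one PFU per cell, and inspect for clumping, which skews them.

The scientist replies, "Do people know why a phage would grow in a tube but not on a plate?"

The expert answers, "The reason hasn't been pinned down. The cell's sugar capsule might differ between agar and broth, or infection might be too inefficient to build a plaque. The test works either way, so run it before collecting more wastewater."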